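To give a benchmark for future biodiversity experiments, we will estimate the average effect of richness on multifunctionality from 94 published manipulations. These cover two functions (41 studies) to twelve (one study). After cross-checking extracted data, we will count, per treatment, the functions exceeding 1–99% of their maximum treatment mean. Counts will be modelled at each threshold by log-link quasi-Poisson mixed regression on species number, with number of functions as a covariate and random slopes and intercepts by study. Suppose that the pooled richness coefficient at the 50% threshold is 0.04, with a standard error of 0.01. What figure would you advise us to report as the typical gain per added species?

I first need to get the units right. With a log link, 0.04 is a change in the logarithm of the expected count, so each added species multiplies that count by exp(0.04), or about 1.041. The approximate 95% interval for the coefficient is 0.02 to 0.06, which converts to gains of about 2% to 6%. A proportional figure suits this dataset, since it has the same meaning whether a study measured two functions or twelve.

Could the single twelve-function study, or one with very high richness, be driving the result? It would have a precisely estimated slope, but random slopes limit its weight, because even a perfectly measured study is only one draw from the distribution among studies. If it carried a generous 3% of the weight, its slope would have to differ from the rest by roughly 0.3 to shift the mean by one standard error. That means about 35% more functions per species, which is implausible over a long richness gradient with a bounded count. I don't expect any one of the 94 studies to change the answer.

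I also wonder about compounding the gain indefinitely, since counts cannot exceed the number of functions measured and richness effects usually flatten. That would matter when extrapolating to dozens of added species, but it doesn't undermine an average over the ranges actually tested.

I would report about 4% more functions exceeding half their maximum per added species, with a 95% confidence interval of roughly 2–6%, for a typical study within the sampled richness ranges. As an illustration, a community with two functions above the threshold would gain about 0.08 of a function from one more species. I would state that the figure applies to the 50% threshold, and give the between-study spread in slopes so that future experimenters know how far their own results might differ.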